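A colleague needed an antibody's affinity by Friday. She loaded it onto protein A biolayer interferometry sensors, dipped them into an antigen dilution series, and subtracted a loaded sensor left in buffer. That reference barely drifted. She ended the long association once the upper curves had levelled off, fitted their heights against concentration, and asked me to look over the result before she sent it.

Rerun the highest concentration for up to two hours, beside equally loaded sensors in buffer and unrelated protein. Some antibodies leave protein A faster once they bind antigen. Your reference never meets antigen, so however steady it is, your plateau could be binding offset by shedding. Because antibody usually supplies most of the signal, small losses matter. Inspect the raw traces: if only the antigen trace falls faster than the reference, remeasure with covalently coupled antibody. Even without a fall, confirm that covalent coupling gives matching shapes and constants before reporting.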